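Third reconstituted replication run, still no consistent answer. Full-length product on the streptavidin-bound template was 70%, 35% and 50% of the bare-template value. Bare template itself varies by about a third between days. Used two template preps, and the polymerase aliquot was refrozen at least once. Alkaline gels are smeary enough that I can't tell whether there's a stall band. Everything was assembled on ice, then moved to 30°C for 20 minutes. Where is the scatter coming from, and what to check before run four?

My best bet is that streptavidin occupancy differs between template preps, with refrozen polymerase explaining the bare-template drift. Check these before run four:

1. Occupancy. Gel-shift a short biotinylated restriction fragment from each prep. Use one that shifts over 95%, prebound with tenfold excess streptavidin. Streptavidin can fall off internal biotin-dT in duplex DNA, so check that the shift survives 20 minutes at 30°C with free biotin. If not, use traptavidin.
2. Polymerase. Compare fresh and refrozen aliquots on bare template, then switch to single-use aliquots.
3. Timing. Prewarm to 30°C, start with nucleotides, and sample at 5, 10 and 20 minutes, since one endpoint confounds pausing with blocking.

For sharper gels, stop with EDTA, treat with SDS and proteinase K, desalt, and run slowly in fresh alkaline buffer. If smearing persists, cut near the biotin and look for the stall on urea-PAGE.

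Run four should be same-day triplicates from one master mix, including biotin-blocked streptavidin as a control.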